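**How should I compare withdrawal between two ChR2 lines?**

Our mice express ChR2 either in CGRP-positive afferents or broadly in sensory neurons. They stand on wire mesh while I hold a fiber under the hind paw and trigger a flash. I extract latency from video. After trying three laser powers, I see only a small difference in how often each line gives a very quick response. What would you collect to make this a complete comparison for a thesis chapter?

**Best answer**

Add a slow ramp. All three powers share a sharp onset, which makes the afferents fire in lockstep and can shrink the apparent difference. With gradual light, look especially for one line responding at a dependable time while individuals of the other vary from trial to trial. Inhibition by touch fibers is a possible, untested explanation.

First put that fiber in a holder and fix the spot size. By hand, expect sustained light to fluctuate by roughly a tenth.

For the pulse series, start dim and locate each animal's 50% threshold using five intensities, each presented five times for 100 ms. Then test several increments above it three times each.

For ramps, have the driver produce I(t) = Imax × t/T over T = 15 s, cutting off at withdrawal and recording the whole trial. Adjust Imax in a pilot until your faster line lifts at around 1–2 s, then lock it for everybody. Collect no fewer than seven ramps per animal, counterbalance their order with pulses, and wait two minutes or longer between stimuli. Treat the pilot target and wait as reasonable defaults.

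Now work out **each mouse's median ramp latency and coefficient of variation (SD/mean)**, and run your statistics on those. Pooling trials confuses inconsistent mice with mice that simply differ from each other. Keep nonresponses as censored values and say how many there were. Show cumulative curves for both waveforms with mice labeled. Divide pulse latencies at the histogram dip, about 75 ms, and give each cluster's fraction and timing.

On mesh, review every late response to make sure the light was still reaching the paw. Also check for drift, run full ramps on opsin-negative controls for heating, and film licking and guarding, as slower does not necessarily mean less painful. The approach rests on little evidence and desensitization complicates it, so your pair may not diverge.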